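Dear student,

A spectrum crowded with small ions is easily misread as a dirty sample. Yet a pure ketone can give one when a normally mild discharge source runs on very dry gas, probably because proton transfer becomes violent enough to break it.

Similarly, a pure quinoline N-oxide can turn up in a protein crystal with its oxygen relocated, probably by the very X-rays used to see it. Both methods seem able to alter what they were supposed merely to reveal, which brings me to your plan.

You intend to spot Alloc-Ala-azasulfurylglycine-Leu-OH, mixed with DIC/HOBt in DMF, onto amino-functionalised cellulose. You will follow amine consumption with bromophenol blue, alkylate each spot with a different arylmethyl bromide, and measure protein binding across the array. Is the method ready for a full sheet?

Your fragment must also survive an energetic step, and may emerge as something else. Activation stands where the discharge and beam stood, with azasulfurylglycine as the vulnerable passenger. On resin, such fragments can deposit mainly their N-terminal residue, probably through deprotonation of the sulfonyl-bound hydrazide nitrogen. I suspect the same on cellulose, where your dye would accept truncated spots as complete.

Protect that nitrogen first with Fmoc-OSu (1.2 equivalents) on the tert-butyl ester, keeping Alloc, and then liberate the acid. Couple protected and unprotected fragments to trial spots bearing a cleavable linker, cap, and treat with piperidine. By LC-MS, protection should suppress the product 207 Da below target. Confirm that before printing and alkylating the sheet.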